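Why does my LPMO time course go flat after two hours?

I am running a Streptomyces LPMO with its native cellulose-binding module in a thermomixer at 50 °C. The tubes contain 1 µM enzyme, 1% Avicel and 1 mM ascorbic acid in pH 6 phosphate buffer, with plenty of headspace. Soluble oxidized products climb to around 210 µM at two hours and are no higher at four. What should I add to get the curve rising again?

Curves like this arise when ascorbate both activates the LPMO and, by reacting with oxygen, supplies the hydrogen peroxide it uses. That chemistry can also damage the enzyme, even far below its melting temperature. Production may therefore stop while useful amounts of ascorbate and cellulose remain, and fresh enzyme alone is the first thing to try.

It feels safer to add ascorbate too, but another 1 mM can leave you with less product, probably because the additional peroxide shortens the new enzyme's life.

You have already confirmed the plateau, so next divide product by starting ascorbate: 210/1000 is 0.21. Since a cleavage takes about one ascorbate, a value approaching one would point to depletion. Your enzyme's binding module makes it plausible that most products are soluble at this loading, but some stay on the solid, and side reactions waste ascorbate too. You therefore need a direct test.

Resuspend a four-hour reaction and divide it among five tubes. Add 1 µM copper-loaded LPMO to the first, 1 mM ascorbate to the second, and both to the third. Give the fourth 10 g/L Avicel plus 1 mM ascorbate, and keep the fifth as it is. Return them to the thermomixer for about 20 hours. Filter, treat the filtrates with an endoglucanase, and quantify the oxidized dimers and trimers chromatographically. Adjust for dilution, then subtract the fifth tube's value.

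If the first tube gains product while the second and fourth do not, your enzyme was inactivated. Use enzyme alone unless the third tube beats the first, and retest at each later plateau, since ascorbate will run out eventually.

The peroxide explanation is inferred, and the penalty varies between enzymes, so let your own tubes decide.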